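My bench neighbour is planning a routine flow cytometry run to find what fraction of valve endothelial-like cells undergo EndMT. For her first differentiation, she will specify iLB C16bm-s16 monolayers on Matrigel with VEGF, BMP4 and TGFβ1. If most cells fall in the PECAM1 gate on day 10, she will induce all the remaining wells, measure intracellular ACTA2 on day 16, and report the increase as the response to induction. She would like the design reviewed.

An ACTA2-positive event on day 16 can come from a cell that responded to induction or from one that would have been mesenchymal anyway. The cytometer counts both alike. Monolayers specified with her three factors can pass on day 10, then lose PECAM1 and NFATC1 and become mesenchymal within six days without any inducer. Her design would credit all of that to treatment.

The most important revision is to carry uninduced wells to day 16. Results vary between labs, and these wells will show what her own cultures do.

Since she has no established recipe, she should also specify with VEGF alone. She starts on day 0 with 50,000 hiPSCs/cm² on Matrigel, in E6 containing 25 ng/mL Wnt3a, 100 ng/mL BMP4 and 10 µM Y27632. Daily feeds on days 1–4 consist of E6 with 20 ng/mL FGF2 and 50 ng/mL BMP4. On day 4, she lifts the cells with 0.05% trypsin-EDTA for 3–5 minutes and reseeds on Matrigel at 100,000/cm², in E6 with 100 ng/mL VEGF-165 and 10 µM Y27632. Over days 5–10, she feeds on alternate days with E6 plus 100 ng/mL VEGF. Controls continue in this until day 16, while the induced arm changes on day 10 to E6 with 100 ng/mL FGF2 and 50 ng/mL TGFβ1.

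The drift might stem from BMP4 and TGFβ1 during specification, from the maintenance medium, or from non-endothelial overgrowth. She need not settle that, because the complete recipe gives largely stable, inducible cells in this line.

She should measure PECAM1, NFATC1 and ACTA2 on day 10 and in both arms on day 16, expecting controls to remain mostly endothelial, with roughly 15% ACTA2-positive. With controls like that, she should report the induced percentage minus the same-day control percentage.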